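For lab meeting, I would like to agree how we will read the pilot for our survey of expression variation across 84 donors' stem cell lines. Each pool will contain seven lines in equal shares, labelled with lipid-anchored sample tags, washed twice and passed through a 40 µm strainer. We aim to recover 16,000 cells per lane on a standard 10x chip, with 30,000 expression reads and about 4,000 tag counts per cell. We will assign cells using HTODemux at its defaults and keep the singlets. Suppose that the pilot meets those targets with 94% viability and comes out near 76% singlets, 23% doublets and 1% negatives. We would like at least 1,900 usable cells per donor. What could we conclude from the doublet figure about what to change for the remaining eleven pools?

My first thought is that 23% doublets means overloading, but I should check what loading predicts. A standard chip gives roughly 0.8% per thousand recovered cells, so 16 × 0.8% = 12.8%. With seven equal donors, only six in seven doublets carry different tags, so I expect 12.8% × 6/7 ≈ 11%. That leaves 23 − 11 = 12 percentage points unexplained.

The gap matters. We would have 16,000 × 0.76/7 ≈ 1,737 singlets per donor, whereas 11% doublets and 1% negatives would give 16,000 × 0.88/7 ≈ 2,011. Loading less is unlikely to help: at 14,000 cells, even 90% singlets gives only 14,000 × 0.90/7 = 1,800.

Could the excess be clumps? Pairs can pass a 40 µm strainer, but those left from dissociation would share a tag and look like singlets. Cells would have to stick together after pooling, which remains possible. Poor viability and shallow tag sequencing fit badly with 94% live cells, 4,000 counts and few negatives.

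Could single cells be acquiring a second call? HTODemux declares a doublet whenever two tags exceed their thresholds, however unequal the counts. Its default cutoff is the 99th percentile of fitted background, so six wrong tags offer roughly 6 × 1% = 6% false calls even if that fit is accurate. Lipid tags can also transfer after pooling, despite earlier washes. I therefore suspect misclassification, but the percentage alone cannot establish it.

Fortunately, the donors differ genetically, and the expression reads carry variants independent of the tags. A true mixed doublet should contain two genotypes, while a miscalled singlet should contain one.

I would conclude that the figure alone justifies no loading or preparation change, and demultiplex the pilot by genotype before running the other eleven pools. I am moderately confident that much of the excess will prove to be recoverable singlets, making cell assignment the thing to change, though clearing 1,900 for every donor would still be tight.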